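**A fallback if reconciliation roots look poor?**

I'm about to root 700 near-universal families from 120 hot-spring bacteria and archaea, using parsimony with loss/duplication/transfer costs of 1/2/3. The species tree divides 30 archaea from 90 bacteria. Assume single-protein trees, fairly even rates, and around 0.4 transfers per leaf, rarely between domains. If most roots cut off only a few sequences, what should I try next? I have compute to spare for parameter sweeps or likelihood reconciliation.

**Best answer**

Both of your fallbacks draw on the same evidence as the first attempt, namely disagreement between branching patterns. When lineages have been shuffled extensively, that evidence may say little about where a tree begins, and refitting cannot supply what is missing. Cheap transfers may aggravate this by accommodating false roots, though that remains a conjecture.

With your transfer load, tiny root clades are a known failure of reconciliation, and its accuracy can approach guessing. A sweep could consume weeks and leave you believing that the lopsided roots are real because they persist. Likelihood reconciliation on fixed topologies tends to root worse still.

The useful adjustment is upward, to 1/2/5, even with transfers this common. Higher transfer costs are untested, and you should expect only slight improvement here. Beyond roughly 0.05 transfers per leaf, or 0.1 with nearly exact trees, switch to minimal ancestor deviation, which uses branch lengths and largely withstands both transfer and reconstruction error.

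Then divide the size of each smaller root clade by the larger. Across your families the ratio should be near 30/90, which would be indirect support. Keep those roots even if they reconcile at a slightly higher cost.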